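A protein complex treated with the cross-linker DSSO can run as two halves on a native gel while remaining whole in solution. Possibly the reagent weakens a contact, which electrophoresis then pulls apart. The general point is that a separation can break weak associations, so what emerges may misrepresent what went in.

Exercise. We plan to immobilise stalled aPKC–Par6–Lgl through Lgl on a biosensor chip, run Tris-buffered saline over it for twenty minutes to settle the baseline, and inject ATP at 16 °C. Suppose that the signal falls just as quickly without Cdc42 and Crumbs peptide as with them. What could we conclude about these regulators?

Solution. Prolonged flow is also a separation, carrying off anything that briefly lets go. The chip stands in for the gel, and the weak contact is probably between the kinase and its product, ADP, whose small mass would be easy to miss.

On washed beads, this complex behaves as mostly nucleotide-free, and ATP alone dismantles it quickly, bypassing the ADP departure that the regulators appear to speed. Suspect the same on a chip. Matching traces would not show that the regulators are ineffective.

The gel problem calls for another measurement, whereas here the sample needs repair. Add 10 µM ADP and 10 mM MgCl2 to the running buffer, stay at 16 °C, and inject 100 µM ATP with or without regulators. Compare loaded and unloaded surfaces. If lost ADP is responsible, loading should slow the ATP-only trace, and the regulators should make it fast again.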